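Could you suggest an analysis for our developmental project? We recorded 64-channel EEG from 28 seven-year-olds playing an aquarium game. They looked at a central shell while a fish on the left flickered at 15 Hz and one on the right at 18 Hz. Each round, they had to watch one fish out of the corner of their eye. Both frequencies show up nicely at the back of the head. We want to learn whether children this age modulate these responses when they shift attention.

I would compare watched with ignored at every electrode. A fish's response may peak over the opposite hemisphere while attention changes it on the same side, so using the strongest channels, even from pooled rounds, could make capable children look unable to attend. The evidence is sparse, so plot both conditions and their difference.

For each fish, threshold paired t-values at p < .05 and total adjacent values of matching sign. Randomly sign-flip children's whole difference maps 2,000 times, saving each largest absolute total. Accept clusters whose absolute totals exceed the 97.5th percentile, which corrects for two fish.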